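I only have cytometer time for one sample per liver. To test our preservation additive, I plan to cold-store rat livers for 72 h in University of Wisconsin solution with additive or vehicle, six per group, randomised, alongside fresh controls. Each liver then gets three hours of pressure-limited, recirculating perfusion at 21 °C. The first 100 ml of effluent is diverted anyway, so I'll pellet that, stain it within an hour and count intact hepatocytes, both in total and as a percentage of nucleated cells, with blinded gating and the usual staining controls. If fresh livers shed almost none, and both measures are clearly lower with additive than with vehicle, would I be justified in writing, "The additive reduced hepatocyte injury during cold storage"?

To appear in your count, a hepatocyte has to detach, enter a perfused vessel, wash out and survive pelleting intact. Injury can promote detachment, and near-zero shedding from fresh livers would show that storage drives it. Randomisation, blinding and staining controls should also make a difference between groups credible. The question is what else could lower the count.

A change in leukocyte or endothelial shedding could distort the percentage, but your absolute count covers that. Collecting a fixed volume removes differences in sample size, although under limited pressure that 100 ml can bypass swollen, obstructed regions. The worst tissue could then contribute the fewest cells.

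There is also the requirement that cells be intact. After 72 hours, badly injured hepatocytes may rupture or die in place, and neither enters your gate. An additive that made cells more fragile could therefore look protective. So could one that preserved the sinusoidal lining or cell adhesion, keeping equally injured hepatocytes inside the liver. Your two measures share a numerator, so both could fall in each case, and fresh controls cannot separate these explanations from real protection.

That leaves your sentence unsupported by shedding alone, but closing the gap needs no cytometer time. Ruptured cells release enzymes, and retained dead cells remain visible in the tissue, even where flow was poor.

Keep the experiment, and add ALT measurements on the supernatant you would discard and on the recirculating perfusate, plus blinded histology from several lobes at the end. If these agree with the counts, you can write that the additive reduced hepatocyte injury after cold storage and perfusion. With the counts alone, write, "The additive reduced the number of intact hepatocytes recovered in the initial effluent."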